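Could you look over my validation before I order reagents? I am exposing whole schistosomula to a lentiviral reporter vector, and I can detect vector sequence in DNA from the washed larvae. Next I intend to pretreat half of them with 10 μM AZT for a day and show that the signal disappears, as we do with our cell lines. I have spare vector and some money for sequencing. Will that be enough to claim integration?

Do not let the claim depend on AZT. In whole schistosomula, expect about as much provirus signal with the drug as without it, possibly more, even when the vector has integrated. Your plan could make you discard a working method. Nevirapine, which needs no metabolic activation, and an integrase inhibitor can be equally ineffective, so substitution is no dependable remedy. I would proceed as follows.

1. Treat the vector with DNase, divide it, and heat one portion at 65°C for two hours. Give matched doses to parallel groups. At 24–48 hours, measure early and late vector cDNA, which should be near background with heated vector.

2. Preamplify between the vector and abundant worm retrotransposons with two independent anchor sets, then run vector-specific qPCR. Divide preamplified copies by copies in equally diluted, unamplified DNA. This relative provirus value should be clearly higher with active vector.

3. Sequence vector–genome junctions. Keep reads containing the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Remove duplicates and merge sites within 250 bases.

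4. Count separately the junctions where the terminal CA of the long terminal repeat directly meets worm DNA, since these bear the mark of integrase. Expect only a small minority. The others may include recombination or library artifacts.

5. If you keep AZT, call it exploratory, and test the same drug and vector stocks on a mammalian line. Inhibition there vouches only for the reagents.

You can claim integration if heating abolishes the signal and authentic junctions are present. You need both, because heating cannot exclude DNA carried in by intact particles. If either fails, suspect plasmid or unintegrated DNA. Expression needs its own assay.

The evidence for drug insensitivity is narrow, its cause is unknown, and modest inhibition remains possible. Your exploratory arm will show how your own larvae respond.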